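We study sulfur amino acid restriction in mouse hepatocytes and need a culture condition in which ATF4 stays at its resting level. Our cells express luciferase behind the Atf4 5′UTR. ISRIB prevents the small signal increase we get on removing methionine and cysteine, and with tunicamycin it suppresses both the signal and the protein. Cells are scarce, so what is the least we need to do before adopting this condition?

Spend some cells on an ATF4 Western under the restriction itself. Starvation drives this reporter weakly, and ISRIB can silence it while removing only part of the protein response, however well the two matched with tunicamycin. That evidence comes from HEK293T cells, so hepatocytes need their own test.

Sample fed and restricted cultures, with and without drug, for both assays at one time. For each assay, divide the drop caused by ISRIB by the rise caused by restriction, making sure that rise is well above noise. Adopt the condition only if the protein returns to its resting level.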